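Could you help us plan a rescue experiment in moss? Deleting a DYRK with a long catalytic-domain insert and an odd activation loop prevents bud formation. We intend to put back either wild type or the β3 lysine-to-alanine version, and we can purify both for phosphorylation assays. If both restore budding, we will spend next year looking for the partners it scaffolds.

Measure activity before making those lines. A divergent DYRK may keep around half its activity without that lysine, so rescue could send you after a scaffolding role that doesn't exist. Nobody knows how widespread this tolerance is.

Purify catalytic-aspartate and several activation-loop mutants too, including tyrosine-to-phenylalanine. Compare equal amounts in linear-range reactions with a mock preparation, calculating 100 × (mutant − mock) / (wild type − mock). Attempt rescue with a stable mutant near background, whether or not it is dominant negative. Check that its protein level matches wild type before interpreting budding.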